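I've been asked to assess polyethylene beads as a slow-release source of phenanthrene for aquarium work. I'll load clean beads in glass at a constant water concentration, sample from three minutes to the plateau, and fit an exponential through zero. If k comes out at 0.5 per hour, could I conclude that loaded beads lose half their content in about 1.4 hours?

Losses to the glass needn't trouble me, since the water concentration is held constant. I'm less comfortable dictating the curve's shape beforehand. When a prescribed shape is wrong, the fitted numbers bend to compensate. Enzymologists meet this when they fit a radical's absorbance with spectra of separate proteins: a binding partner dims the signal, possibly by shielding, and the fit reports too little radical.

My shape omits the rapid uptake that often occurs while diffusion layers develop. Only a larger k can supply it, so I might reject beads that actually release slowly.

So I couldn't conclude that, as the forced fit can overstate k tenfold. I'll drop (0,0), fit q = qe − (qe − q0)exp(−kt) with q0 free, and compare it with an explicit transient model. If the data can't separate those two, I'll report ln(2)/k as a range, and only as the slow phase's half-life, since an early release burst could remove half the content much sooner.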